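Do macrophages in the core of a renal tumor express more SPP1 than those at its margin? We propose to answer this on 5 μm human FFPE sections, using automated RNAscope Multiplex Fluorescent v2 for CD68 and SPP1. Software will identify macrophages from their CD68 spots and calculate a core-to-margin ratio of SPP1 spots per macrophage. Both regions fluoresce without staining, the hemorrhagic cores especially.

Begin with how a spot is made. Probes bind RNA, AMP1–3 build a scaffold on them, and HRP deposits fluorescent tyramide around it. Software then counts bright points, whatever their origin. Approximately:

Counted spots = transcripts × fraction stained × fraction visible above background + false spots.

Autofluorescence lowers visibility and adds false spots. Because it differs between core and margin, it will not cancel in the ratio. It can also change which cells are called macrophages. We therefore need to reduce it while protecting the fraction stained.

Two constraints determine when to do so. Bleach can destroy dyes, so it must precede them. Pretreatment would seem ideal, with no reagents yet bound, but bleaching before hybridization makes staining poorer, an effect known from anecdote and still unexplained. These constraints point to a pause midway, and the one between AMP3 and HRP does yield automatically countable spots in this material. The procedure follows:

1. Run hybridization and all three AMP steps, then rinse briefly with PBS.
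2. Set the slides flat in a clear dish of 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS.
3. Illuminate on a white lightbox for 30 minutes.
4. Wash thoroughly with sterile deionized water and wash buffer.
5. Develop each channel with its HRP reagent and fluorophore.

Countable spots do not prove that every spot survived. To assess that, stain adjacent sections with the positive probe POLR2A and the negative probe dapB, with and without bleaching, holding imaging and analysis constant. Since dapB estimates the false spots, calculate for each region and treatment:

Net signal = POLR2A spots per cell − dapB spots per cell.

If bleaching reduces net signal, try a briefer exposure after AMP3 and measure again, because its effect cannot be assumed. Once both regions show lower background, preserved net signal and clean dapB, stain the study sections that way and calculate the ratio.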